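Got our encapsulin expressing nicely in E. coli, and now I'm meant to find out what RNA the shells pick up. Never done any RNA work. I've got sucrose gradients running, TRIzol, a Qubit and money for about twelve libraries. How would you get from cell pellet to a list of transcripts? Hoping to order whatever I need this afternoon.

I'd sequence nuclease-protected RNA against matching empty-vector fractions. Cellular complexes such as ribosomes can sediment alongside shells and shield RNA, so surviving digestion doesn't establish cargo.

1. Grow three expressing and three empty-vector cultures, saving some of each in TRIzol as input. Process equal cell amounts identically.
2. Lyse, clarify and digest with Benzonase (50 U/mL, 2 mM magnesium, 37°C, one hour), reserving an undigested portion.
3. Run gradients, collect shell fractions and the same empty-vector positions, even without a band. Redigest the digested samples and buffer-exchange.
4. Extract with TRIzol and GlycoBlue, treat with DNase, clean up retaining small RNAs, and check sizes and yields.
5. Outsource stranded libraries, 10 million reads each: three shell, three empty-vector fractions, three expressing-cell input and three undigested shell. Skip poly(A) selection and rRNA depletion, but treat rRNA as possible background.
6. Map to genome plus plasmid with Bowtie2, run featureCounts, and rank enrichment over empty-vector fractions with DESeq2. Use input to judge selectivity.
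7. Check candidates and rRNA by RT-qPCR on equal fraction volumes, since read proportions can hide nonselective packaging.

Order Benzonase, DNase, GlycoBlue, chloroform, isopropanol, ethanol, RNA cleanup columns, 100 kDa concentrators, Qubit RNA HS and RT-qPCR reagents, RNase-free water and tips, and empty vector if needed.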